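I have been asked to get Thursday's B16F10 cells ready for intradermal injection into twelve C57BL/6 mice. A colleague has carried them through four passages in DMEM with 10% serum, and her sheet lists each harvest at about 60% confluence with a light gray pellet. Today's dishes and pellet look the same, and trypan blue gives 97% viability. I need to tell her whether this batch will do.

Would a fresh thaw gain me anything? It would if these cells had grown to 80% confluence or more and turned black, because such cultures form tumors poorly even when nearly every cell excludes dye. These have been split at about 60% throughout and still spin down gray, so that concern does not apply, and I can go by the viability count. I will tell her the batch is fine. We will keep to her splitting schedule, count again on Thursday, and inject 2 × 10^5 viable cells per mouse as planned.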